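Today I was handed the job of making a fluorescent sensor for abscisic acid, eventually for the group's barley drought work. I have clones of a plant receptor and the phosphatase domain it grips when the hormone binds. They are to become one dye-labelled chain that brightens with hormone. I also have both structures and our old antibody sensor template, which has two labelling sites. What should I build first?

Most people would drop both domains into the two-site template in either order. But that second dye could quench the first whether or not hormone is bound, and quenching only helps me if binding releases it. I will use one N-terminal dye. Tryptophans quench by close contact, so I will count them in each domain, check their accessibility, and put the richer domain directly after the dye's spacer. The evidence comes from a different domain pair, so I will also compare the reverse order by its saturated-to-blank fluorescence ratio.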